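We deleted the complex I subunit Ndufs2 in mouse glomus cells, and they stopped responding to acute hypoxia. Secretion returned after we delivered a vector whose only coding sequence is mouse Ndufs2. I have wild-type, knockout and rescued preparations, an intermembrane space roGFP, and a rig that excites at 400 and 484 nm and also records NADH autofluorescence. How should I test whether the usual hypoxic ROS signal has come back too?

Your intermembrane space probe is the right one. It would be insufficient if you had rescued the cells with a different enzyme, such as yeast NDI1. That enzyme faces the matrix and can make ROS rise there during hypoxia, when it should fall, behind an ordinary-looking intermembrane response. Your vector supplies the missing mouse subunit, so the cells rebuild their own complex I in its native orientation. There is no foreign electron carrier to account for, and you can proceed as usual.

1. Express the probe in all three groups, and keep the illumination and perfusion settings the same throughout.

2. Record each cell without interruption through a stable baseline, hypoxia near 15 mmHg, and reoxygenation.

3. Subtract the background at each wavelength and calculate R = F400/F484. Then take ΔR = R(hypoxia) − R(baseline), reading the hypoxic value before oxygen returns. A positive value means that the probe has become more oxidized.

4. Confirm that the ratio recovers, and finish with 0.1 mM hydrogen peroxide. This matters especially in the knockouts, where a flat trace is only informative if the probe works.

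5. Compare the sign and size of ΔR among the groups. Expect a rise in wild type and little change in the knockout. Use pilot recordings to judge the variability and decide how many animals you need.

6. In separate cells without roGFP, record NADH and apply 1 µM rotenone. If complex I carries the response, rotenone should raise NADH and prevent a further hypoxic increase, in rescued cells just as in wild type.

The comparison in step 5 answers your question. If the rescued cells show a reversible rise resembling that of wild type, report that restoring Ndufs2 restores the intermembrane ROS signal. Whether that signal causes the secretion is a separate question, because NADH signaling can return along with it.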